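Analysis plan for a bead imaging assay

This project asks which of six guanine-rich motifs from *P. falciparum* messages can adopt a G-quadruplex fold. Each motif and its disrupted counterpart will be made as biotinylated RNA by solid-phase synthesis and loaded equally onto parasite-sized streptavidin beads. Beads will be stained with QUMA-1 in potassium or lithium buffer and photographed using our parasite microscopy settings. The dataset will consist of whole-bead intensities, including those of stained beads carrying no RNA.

Whole-bead intensity will serve directly as the measure of RNA-associated fluorescence after background subtraction. We considered whether it would first require nuclease controls. Those are necessary when imaging fixed parasites, in which a substantial part of the staining appears to depend on DNA in the nucleus and inflates the apparent RNA contribution. Here the only nucleic acid is RNA made by solid-phase synthesis. Because no DNA enters the preparation, the design includes no digestion arm.

Beads will be outlined in transmitted light, and fluorescence will be recorded at a constant exposure. From each bead's value we will subtract the mean for RNA-free beads stained in the same buffer. Corrected values will be averaged within each independent preparation, which will be the unit of replication.

For every RNA, we will calculate the potassium value minus the lithium value. A motif will be scored as supporting quadruplex formation when this difference is consistently positive and exceeds that of its disrupted counterpart. Claims will be restricted to folding ability outside the cell.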